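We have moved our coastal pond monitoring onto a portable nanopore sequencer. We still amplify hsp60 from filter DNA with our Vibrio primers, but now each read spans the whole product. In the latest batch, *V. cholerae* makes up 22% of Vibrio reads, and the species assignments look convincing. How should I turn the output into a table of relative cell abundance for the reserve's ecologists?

Treat that 22% as probably high, perhaps by about twofold. Vibrio hsp60 amplification tends to favor *V. cholerae* and *V. vulnificus*, possibly through both primer affinity and their having the gene on both chromosomes. Any such skew is already in the tube before you load the flow cell.

First, match reads to genome-derived references containing both copies, remove off-target sequences, and total the copies by species. Next, put even and uneven mixtures of counted cells of your main pond species through the same extraction, PCR and nanopore run. The even mixture gives each efficiency, e = read share / cell share. Fill your table using p_i = (r_i/e_i) / Σ(r_j/e_j), where r is the pond read share. Give intervals based on a range of efficiencies for species you lack.

Don't substitute division by two, because copy number cannot explain all the differences among species. My rough figure also has thin support and may not transfer to your protocol. How closely you recover the uneven mixtures will tell you how far to trust the table.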